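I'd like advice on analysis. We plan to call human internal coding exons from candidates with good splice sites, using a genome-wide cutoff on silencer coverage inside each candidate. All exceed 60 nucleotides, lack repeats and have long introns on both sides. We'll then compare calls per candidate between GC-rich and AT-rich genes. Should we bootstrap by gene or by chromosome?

Resample by gene, but fix the calls first. You are applying one threshold across groups whose baselines may differ. That turns a baseline difference into an apparent difference in hits, and resampling faithfully preserves it. Whichever group has silencer-poor sequence overall will collect extra false calls and seem richer in exons.

Real exons are depleted of silencers relative to their own introns, while most pseudo-exons aren't, so that contrast classifies better. Measure the fraction of positions covered in the exon, De, omitting 3 nucleotides at each end. Measure Di over 100 intronic nucleotides per side, excluding the 20 just before and 6 just after the exon. Use (De − Di) / max(De, Di), cross-validating a cutoff from about −0.22, with lower values favoring exons. Check that known pseudo-exons average near zero in both groups before you bootstrap.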